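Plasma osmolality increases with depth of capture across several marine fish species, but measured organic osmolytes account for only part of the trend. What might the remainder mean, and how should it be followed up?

The remainder is most likely sodium and chloride, which dominate teleost plasma. The real question is whether deep fish maintain higher salt levels or gain them during capture, since deeper fish also endure longer hauls and greater decompression.

I would consider these explanations, in order:

- Capture may have disturbed salt and water balance, which can happen within minutes, even without a swim bladder. Stress increases gill permeability, injury or dragging may let seawater in, and exercise draws water into muscle. Sodium and chloride should then track haul and deck time, while high magnesium suggests seawater entry or failing excretion.
- The increase may be regulated. Muscle trimethylamine oxide (TMAO) rises with depth, probably protecting proteins against pressure. Because cells and plasma are in osmotic equilibrium, extra plasma salt may balance TMAO held inside cells. This trend should survive gentle capture.
- Temperature or ancestry may be responsible, since cold water fish often have higher osmolality, and deep species may be close relatives. Comparisons within species and at similar temperatures help separate these.
- Some solutes may have been missed, which is worth pursuing only if the ions leave a gap.

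Start with an osmotic budget on your remaining plasma. Measure sodium, chloride, potassium, magnesium, calcium, lactate and glucose, and add your organic osmolytes. Each extra mmol/L of sodium chloride contributes about 1.85 mOsm/kg. Plot the unexplained portion against depth, and use proton NMR to look for missing organics if it still rises.

On the next trip, aim for eight to ten fish per species and depth, recording bottom temperature, ascent time and time to bleeding. Compare short and long hauls at one depth, separate plasma immediately, and freeze white muscle from each fish for TMAO and water content. Where a species survives ascent, compare deck samples with fish rested at bottom temperature until values level off, since even immediate bleeding may not give resting values.

Regulation is the better explanation if plasma salt tracks muscle TMAO per unit dry mass and is insensitive to handling. If depth and handling remain inseparable, pressure retaining traps are the strongest test, because recovery in surface tanks also removes the pressure stimulus.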